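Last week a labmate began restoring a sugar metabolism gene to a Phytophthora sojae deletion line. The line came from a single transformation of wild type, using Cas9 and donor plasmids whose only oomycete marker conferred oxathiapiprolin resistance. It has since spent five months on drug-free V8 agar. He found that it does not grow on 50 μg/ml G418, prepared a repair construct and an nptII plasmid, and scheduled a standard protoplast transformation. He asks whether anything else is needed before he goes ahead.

His plan is sound, and he can proceed on schedule.

Extra screening of a recipient is needed when an earlier transformation has left nptII in it. During drug-free culture that copy may become only partly silent, so the line looks nearly sensitive but produces many resistant colonies without new DNA. Such recipients must be shown to have lost both resistance and transcript. This mutant, however, was made with oxathiapiprolin resistance as the only marker. It has never received nptII, and its failure to grow on G418 is ordinary sensitivity. Further passages or an nptII RT-PCR would tell him nothing useful.

The usual procedure applies.

1. Check that the repair construct has synonymous changes in the original guide sites. Cas9 and the guide may persist regardless of which marker accompanied them.
2. Prepare protoplasts and introduce the repair construct together with the nptII plasmid.
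3. Carry a portion through without DNA, as in any transformation. Plate it with and without G418 to confirm that the drug works and the protoplasts are viable.
4. Regenerate the transformed portion and select on 50 μg/ml G418. If the control on drug is empty, regard the colonies as probable transformants.
5. Purify candidates through single zoospores and genotype the locus, because resistance does not show that the intended replacement occurred.
6. Compare the restored gene's transcript with wild type at a stage when it is normally expressed. Even a correctly placed gene can be silent.
7. Compare sugar use among the expressing lines, the deletion line and wild type.

He can use the first batch to decide how much more screening is needed. The total number of colonies to examine is the number of lines wanted divided by the product of the fraction correctly edited and the fraction of those that express the gene.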